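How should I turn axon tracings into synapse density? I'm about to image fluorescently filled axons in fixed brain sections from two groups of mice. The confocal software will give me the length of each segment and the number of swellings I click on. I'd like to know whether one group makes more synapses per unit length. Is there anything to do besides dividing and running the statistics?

Divide, call the result varicosity density, and then test how far your conclusion depends on swellings being synapses. Some swellings are hollow or contain just mitochondria, which pushes the count up. Synapses on the shaft go unclicked, which pulls it down. A minimum size won't cleanly separate synaptic swellings from the rest.

For N swellings over length L, bouton density is p × N / (s × L). Here p is the proportion of swellings that bear a synapse, and s is the proportion of presynaptic sites you detect. Published results are mixed across labs, so check your own material instead of borrowing a factor.

Start by recalculating over a broad spread of p and s, allowing each group its own values. If the conclusion survives, publish the raw density with that sensitivity range. Report it the same way if you have no access to electron microscopy.

Otherwise, relocate some imaged axons in volume electron microscopy, preferably from several mice per group, and score both swellings and shafts. Keep your counts as bouton estimates if both fractions are close to 1, and apply the formula with their uncertainty if they aren't.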